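A protein fresh from red cell precursor lysate may already carry phosphates added by the lysate's enzymes. Put it into frog egg extract, and that head start helps it reach a heavily phosphorylated, protected form. You underestimate how much can be degraded.

Or amplify two splice variants in one PCR. Long and short strands pair into looped hybrids, which can run above both true products and look like new variants. The mechanisms differ, but each time the preparation supplies a form that we credit to biology.

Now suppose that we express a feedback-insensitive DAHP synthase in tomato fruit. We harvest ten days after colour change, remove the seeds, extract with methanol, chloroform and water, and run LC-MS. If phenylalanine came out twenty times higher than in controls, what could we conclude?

Only that phenylalanine, or something that turns into it, has risen. Extraction is our lysate, with a chance to change the sample before we look. In Arabidopsis with this enzyme deregulated, arogenate builds up, and unbuffered extraction converts enough to inflate phenylalanine as much as sixfold. For tomato that is a suspicion, so twentyfold may be an overstatement.

Split the powder. Partition one portion with water and the other with cold 1% 2-amino-2-methyl-1-propanol at pH 10, resuspending the latter in 80% methanol with 1 mM NaOH. Resolve both by HILIC, since arogenate also gives phenylalanine ions in the spectrometer. If water gives more phenylalanine and less arogenate, conversion is occurring, and you report the alkaline result.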